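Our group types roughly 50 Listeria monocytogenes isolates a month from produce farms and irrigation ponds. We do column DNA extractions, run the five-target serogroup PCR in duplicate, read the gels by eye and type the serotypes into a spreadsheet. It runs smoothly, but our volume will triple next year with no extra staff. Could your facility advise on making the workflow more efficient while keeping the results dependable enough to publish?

Yes, 150 a month should be manageable if you drop the routine columns and duplicates, which account for much of your hands-on time.

Make lysates in 96-well format by heating a little colony material in 100 µl of 5% Chelex for 15 minutes at about 99 °C, then spin and use 2 µl. Run one plate a fortnight with a multichannel pipette, premixed primer aliquots and a multichannel-compatible gel. Before switching, compare old and new methods on about 50 previously typed isolates covering all your serogroups, and keep columns for failures.

Run each isolate once, with a control for each serogroup and an extraction blank on every plate. Repeat anything faint, unusual or lacking prs, plus a random 10% from fresh culture, which gives you a repeatability figure to publish. Placing controls asymmetrically will expose a reversed plate.

Enter band presence against a barcoded plate map and let a formula assign the call, with gel images archived. Report these as PCR serogroups, since each covers several serotypes, and confirm species separately. Have the formula flag IIb (1/2b) as provisional, because some 4b and 1/2a strains found in surface water give that pattern through marker loss or gain, which repeats cannot expose. Send those and persistently unusual profiles in batches for core-genome comparison with known serotypes or full O and H serology, and report any unchecked as "serotype unconfirmed".

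Capillary electrophoresis is worth paying for if gel reading remains the bottleneck. If your papers will address persistence or pond-to-produce transfer, get a quote for outsourced genome sequencing, because serogroups are too coarse for those questions and sequencing could replace the PCR altogether.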